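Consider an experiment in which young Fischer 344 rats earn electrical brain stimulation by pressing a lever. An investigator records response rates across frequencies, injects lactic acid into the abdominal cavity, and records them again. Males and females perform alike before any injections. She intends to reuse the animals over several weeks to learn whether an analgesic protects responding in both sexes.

Question 1. Why might one acid concentration for all animals mislead her?

Answer. Females can be about three times as sensitive even when baselines agree. At a common 1.8%, males are challenged only mildly, so a weak analgesic may look male-specific. At a common 5.4%, females may practically stop pressing and still be impaired after two weeks, so she should not give them that concentration.

Question 2. How should she set the challenge?

Answer. She should raise the concentration gradually in a few rats per sex, fit sigmoid curves, and compute the fall in maximal rate from before to after injection. The goal is a similar, incomplete fall, expected near 1.8% in females and 5.4% in males at 1 ml/kg. Drug effects are then analyzed within each sex.

Question 3. What must she verify for herself?

Answer. She must confirm both the match and recovery, because reports from other laboratories are inconsistent and the lasting impairment is poorly documented. Every rat must regain its original baseline before another test. Within-session subtraction alone would hide a baseline that had sunk.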